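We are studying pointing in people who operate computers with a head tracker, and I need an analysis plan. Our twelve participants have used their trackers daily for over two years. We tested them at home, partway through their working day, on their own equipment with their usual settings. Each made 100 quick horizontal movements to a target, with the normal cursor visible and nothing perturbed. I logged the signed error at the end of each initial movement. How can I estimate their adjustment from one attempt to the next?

The usual approach is to regress error change on current error over the whole series, and its flaw is that it can mix learning a device with correcting one's own misses. When the relation between movement and cursor is new, early errors are large and fall on the same side. They control the slope and make the rate too low, and one then has to isolate the steady trials at the end.

Your participants, however, were using their own trackers at their everyday settings, and had already been using them that day. They had no new relation to learn, so that flaw does not affect your data. Go ahead with the full series, since discarding early attempts would only cost you information.

First, arrange each person's 100 errors in time order, with a consistent sign convention such as positive for overshoot. Look over a plot for tracking dropouts, as you would with any recording.

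Second, subtract each error from the one that follows it. This gives 99 changes, each matched to the error that preceded it. Leave out any pair containing a failed recording.

Third, fit e[t+1] − e[t] = b0 + b1·e[t] separately for each person. Use a robust fit, such as one with bisquare weights, to keep a cough or a jerk from having much sway. Retain the intercept, which accommodates a habitual tendency to stop short.

Fourth, report −b1 as the rate, along with its confidence interval and the attempts that contributed.

Fifth, put each person's errors into random order many times and calculate the rate for every ordering. Expect these values to cluster near one, because the measure is about one minus the correlation between successive errors. Judge the real rate against that baseline, and describe it as an index. Turning it into a true proportion corrected would need a noise model that these data may constrain poorly.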